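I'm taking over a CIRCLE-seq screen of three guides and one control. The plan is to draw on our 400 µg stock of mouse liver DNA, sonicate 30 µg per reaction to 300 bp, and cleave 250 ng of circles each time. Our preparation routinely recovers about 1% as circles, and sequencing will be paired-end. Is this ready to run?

Losing 99% of the input makes me pause, since a loss that large can reflect a replaceable step. Here that would be sonication, which can give far fewer circles than enzymatic fragmentation, perhaps through damaged ends. With a small biopsy, I'd try enzymes before asking for more tissue.

But poor recovery blocks the experiment only when the supply can't cover it. At our own established rate, 30 µg gives about 300 ng, and four reactions use just 120 µg of the stock. I have no shortage to solve. I'll sonicate as written and cleave 250 ng in 100 µL, with Cas9 and guide at 90 nM each.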